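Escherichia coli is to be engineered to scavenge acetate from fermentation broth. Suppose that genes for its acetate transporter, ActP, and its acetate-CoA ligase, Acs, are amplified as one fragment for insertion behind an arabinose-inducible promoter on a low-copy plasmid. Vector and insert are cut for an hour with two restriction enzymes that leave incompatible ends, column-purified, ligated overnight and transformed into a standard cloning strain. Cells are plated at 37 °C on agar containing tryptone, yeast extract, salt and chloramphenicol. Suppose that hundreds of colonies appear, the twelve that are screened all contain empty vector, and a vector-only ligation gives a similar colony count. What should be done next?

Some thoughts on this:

The vector-only ligation gave as many colonies as the real one, so the backbone can account for the whole plate. How much would have to escape digestion? If about 50 ng goes into cells yielding ten million colonies per microgram, intact plasmid would give half a million colonies. Just 0.1% left uncut therefore gives five hundred. Singly cut molecules add to that, because their matching ends close far more readily than they capture an insert. A column removes neither form, and such traces would be invisible on a gel.

Could toxicity be killing the correct clones? ActP is a membrane protein, and overproducing it can harm cells. But the plasmid has perhaps ten to fifteen copies, the plates contain no added arabinose, and the uninduced promoter is hundreds of times weaker than the induced one. That should be a small load of proteins E. coli already makes. Glucose would lower it further, but could do nothing about colonies that arise without any insert.

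Would screening more colonies help? Zero out of twelve is statistically compatible with up to about a fifth being correct, but the matching control count suggests far fewer. At one percent, I would need about three hundred screens to be reasonably sure of finding one, which is a poor trade against another digest.

Is the insert too large? The two genes and the small one between them span roughly 4 kb, well within routine ligation. Its ends might be poorly cut, but I cannot judge that while hundreds of background colonies could be hiding a few successes.

I am fairly confident that incompletely cut vector is the problem, so I would remake the backbone. Digest less DNA for longer with both enzymes, dephosphorylate it, gel-purify the linear band, and ligate with a threefold molar excess of insert, keeping the same strain and plates. Confirm that each enzyme alone linearises the plasmid, and repeat the vector-only control before screening.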